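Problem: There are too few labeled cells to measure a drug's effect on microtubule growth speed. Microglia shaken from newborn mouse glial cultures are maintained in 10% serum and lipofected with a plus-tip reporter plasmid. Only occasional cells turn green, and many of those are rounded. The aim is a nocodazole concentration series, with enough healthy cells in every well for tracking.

Comets appear when a fluorescent reporter binds growing microtubule ends, so tracking needs weak, consistent expression. Plasmid lipofection delivers this poorly in microglia. Before resorting to mRNA or specialized capsids, order the reporter in standard single-stranded AAV-DJ under CBh. Apply 5 × 10^4 genomes per cell (volume = cells × dose ÷ titer) and record after two days, since these cultures do not need a week. Inflammatory markers should remain at baseline. Success varies between laboratories, so first check comets at threefold higher and lower doses, and compare Il1b, Nos2 and Ptgs2 with untreated wells.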